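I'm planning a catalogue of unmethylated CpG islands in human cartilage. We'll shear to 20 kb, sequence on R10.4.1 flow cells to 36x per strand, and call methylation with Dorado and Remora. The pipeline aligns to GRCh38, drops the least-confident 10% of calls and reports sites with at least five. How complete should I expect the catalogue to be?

That depends on whether your score cutoff treats all sites alike. When one class of real cases naturally scores low, it absorbs most of the rejections. On DNA microarrays, for instance, a stricter threshold discards real deletions that span few probes, because the score rewards length.

Your low scorers are probably sites that the caller finds ambiguous in nearly every read. With this pipeline they are concentrated in islands and appear to be mostly unmethylated, so the catalogue is likely to undercount just what you want to list.

Expect filtering to push about 10% of island sites below five calls, on top of ordinary coverage gaps, although random thinning predicts under 1%. That figure rests on limited evidence, so measure it in a pilot. Fix the threshold genome-wide and record total and passing calls at each site. For islands, promoters and GC-content bins separately, report the fraction of all sites that had at least five calls before filtering and fewer afterwards.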